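A fly geneticist naturally assumes that a transgene stays silent until its activator is supplied. Yet standard constructs encoding several Wnt signalling proteins kill injected animals without any activator, probably because the promoter lets a little through. In general, a trace can matter whenever the response is sensitive enough.

Consider a worked case.

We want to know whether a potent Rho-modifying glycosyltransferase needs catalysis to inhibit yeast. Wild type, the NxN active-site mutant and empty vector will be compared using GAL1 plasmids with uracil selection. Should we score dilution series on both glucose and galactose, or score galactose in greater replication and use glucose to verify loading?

The second design trusts an off switch to restrain a powerful product, and such switches seldom close completely. GAL1 corresponds to the fly promoter, and the enzyme to Wnt, so an authentic growth defect on glucose could be discarded as bad pipetting. The mutation may be incomplete too, making an abundant mutant look as harmful as wild type.

Choose the first design. Whereas the fly worker must escape the leak, here it can provide the answer. Wild type can inhibit on glucose while NxN grows, although galactose stops both. That tie does not establish independence from catalysis. Normalize independent transformants to OD600 1.0, spot fivefold dilutions, and incubate for three to five days at 30°C. Examine glucose first, and draw the conclusion from whichever plate lets the mutant grow while wild type is inhibited.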